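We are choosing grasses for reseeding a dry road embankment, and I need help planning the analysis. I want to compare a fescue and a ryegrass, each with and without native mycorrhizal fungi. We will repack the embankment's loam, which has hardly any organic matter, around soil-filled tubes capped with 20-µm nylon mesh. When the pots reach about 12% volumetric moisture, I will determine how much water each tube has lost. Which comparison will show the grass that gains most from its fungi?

Each tube's loss comes from water crossing the cap, whether through soil pores or along hyphae, so the cap is part of your measurement. It offers no obstacle in quartz sand at roughly 11–12%. In loam as dry as yours it can hold back enough water to leave fungus-free tubes some four to five percentage points wetter than the pot, despite good packing. A grass's apparent gain may be nothing more than flow the uninterrupted embankment would permit.

Run replicate fungus-free columns of your loam, with and without mesh halfway down. Fit tensiometers 1.25 cm to either side of that depth and dry the columns at similar evaporation rates, looking for a larger potential difference with mesh. Readings stop at around −80 to −150 kPa, so flag drier estimates as extrapolations. With your retention curve, convert the lower readings into predicted tube moisture for both column types at each treatment's pot moisture. Confirm that fungus-free tubes fit the mesh prediction.

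If the caps restrict flow, compare each grass with both baselines, and don't choose seed on the raw difference alone.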